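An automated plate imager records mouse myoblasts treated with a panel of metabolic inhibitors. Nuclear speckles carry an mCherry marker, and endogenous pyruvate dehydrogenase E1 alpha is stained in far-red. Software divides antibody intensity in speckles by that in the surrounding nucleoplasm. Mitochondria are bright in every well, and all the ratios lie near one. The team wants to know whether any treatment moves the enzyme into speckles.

Add wells whose speckles visibly contain GFP-tagged enzyme, and stain them with the screening antibody under identical conditions. Delete the mitochondrial targeting peptide to permit nuclear entry, preserve the epitopes, and express the fusion with and without the marker.

The need follows from a simple model. Background-subtracted antibody intensity equals concentration, c, times detection efficiency, d. Comparing speckles (s) with nucleoplasm (n) gives:

R(antibody) = (c_s/c_n) × (d_s/d_n).

A ratio of one could therefore mean no accumulation, or accumulation offset by poor detection. Neither bright mitochondria nor anti-mCherry staining supplies d_s, which belongs to this antibody and target in this compartment.

GFP fluorescence needs no antibody, so R(GFP) ≈ c_s/c_n. Where the fusion supplies most of the target, measuring both channels in GFP-defined speckles gives:

R(antibody)/R(GFP) ≈ d_s/d_n.

Provided diffuse fusion stains and GFP is enriched, a quotient near one supports reporting no detectable endogenous enrichment. Enriched GFP with flat staining leaves the screen inconclusive, as does a fusion that avoids speckles. Evidence for this failure is narrow and qualitative, so use the quotient only as a check on detectability.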